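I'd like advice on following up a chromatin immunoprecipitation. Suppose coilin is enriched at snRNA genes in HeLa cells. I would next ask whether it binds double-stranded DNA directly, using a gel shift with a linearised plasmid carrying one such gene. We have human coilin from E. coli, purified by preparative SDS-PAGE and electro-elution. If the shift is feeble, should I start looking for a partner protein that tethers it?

Remove the RNA from your coilin first. Even as a single electro-eluted band, human coilin holds bacterial RNA that interferes with DNA binding, so a feeble shift could send you after a partner unnecessarily.

Divide the stock in two. Give one half RNase A and RNase T1, at starting doses of 0.5 and 20 units respectively per 500 ng of protein, and give the other buffer. Hold both at 37°C for half an hour, then add plasmid and run them in neighbouring lanes.

Two things could imitate direct binding. RNase A can bind DNA, so test the enzymes with plasmid alone. Bacterial DNA outlasts the digest, so load treated coilin by itself too.

If binding still looks poor, make sure the protein has stayed dissolved and that no RNA stains on agarose. Failing either test, try anion exchange, or else 4–8 M urea washes on a column followed by refolding, and test again. These clear most RNA from some other proteins, without any promise of restored binding.

If treated coilin shifts the plasmid and the controls are clean, report direct DNA binding in vitro.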